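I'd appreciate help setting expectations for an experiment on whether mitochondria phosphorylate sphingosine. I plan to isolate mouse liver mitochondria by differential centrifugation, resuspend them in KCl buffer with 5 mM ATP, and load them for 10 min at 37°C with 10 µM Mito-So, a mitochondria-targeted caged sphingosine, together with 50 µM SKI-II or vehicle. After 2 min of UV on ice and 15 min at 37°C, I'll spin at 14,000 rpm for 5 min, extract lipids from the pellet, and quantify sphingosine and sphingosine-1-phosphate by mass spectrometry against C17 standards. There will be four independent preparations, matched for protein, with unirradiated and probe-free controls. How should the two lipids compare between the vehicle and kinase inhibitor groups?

Let's follow the probe. Its cationic targeting group concentrates it in polarised mitochondria, and the cage prevents phosphorylation until UV releases sphingosine. Both groups should start with similar amounts, and the 15 minutes at 37°C lets the kinase act. Mitochondria carry sphingosine kinase 2, and SKI-II inhibits both isoforms, so at 50 µM we expect substantial but incomplete inhibition. We do need magnesium in the KCl buffer, since the kinase uses MgATP.

Could the product come from contaminants? Differential centrifugation leaves some endoplasmic reticulum and other membranes, and freed sphingosine can move between them. Sphingosine-1-phosphate made there could pellet with our mitochondria, and SKI-II would suppress that too. To dominate, though, the contaminants would need to outdo the mitochondrial enzyme. Most soluble kinase is discarded during isolation, the substrate is released mainly in mitochondria, and the reticulum also carries enzymes that destroy the product. We would expect a minor contribution, which wouldn't reverse the comparison. Marker blots or a gradient-purified preparation would tighten the localisation claim.

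Should sphingosine then rise as much as its phosphate falls? In absolute terms it roughly should, ignoring other metabolism, but we are releasing a large pool and probably phosphorylating only a small fraction. If, as a rough illustration, 5% is converted with vehicle and 1% with inhibitor, the product falls fivefold while sphingosine rises only about 4%, which would be lost in preparation-to-preparation scatter.

So we expect sphingosine to rise strongly after UV in both groups, ending up similar or slightly higher with SKI-II. Sphingosine-1-phosphate should rise clearly with vehicle and be markedly lower with SKI-II, though probably above the unirradiated and probe-free baselines. That pattern would support phosphorylation by a mitochondria-associated sphingosine kinase, without specifying which side of the mitochondrial membranes it works on.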